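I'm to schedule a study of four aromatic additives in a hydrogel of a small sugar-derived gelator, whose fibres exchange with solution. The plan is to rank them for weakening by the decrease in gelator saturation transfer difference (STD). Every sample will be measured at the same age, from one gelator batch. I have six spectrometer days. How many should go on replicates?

Ageing would be the obvious source of scatter, but the ages are matched.

I'm less comfortable that the ranking assumes a constant amount of host. Anything assembled reversibly can gain or lose material, or take in a guest, so the same signal change can have opposite origins. In an amino acid gel, STD from the gelator can drop whichever way stiffness goes. Even a bulky, exchanging additive can co-assemble and stiffen it, probably retarding release. I can only suspect that here, but replication might just sharpen a false ranking.

So I can't spend everything on STD. Two days go to triplicates. One goes to dissolved gelator in those tubes and matched additive-free controls, using fully relaxed proton spectra and a coaxial standard. Three go to carbon-13 cross-polarisation magic angle spinning on wet gels, looking for broad additive peaks as evidence of incorporation. I'll interpret each STD decrease only beside those two results, and check the ranking by rheology.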